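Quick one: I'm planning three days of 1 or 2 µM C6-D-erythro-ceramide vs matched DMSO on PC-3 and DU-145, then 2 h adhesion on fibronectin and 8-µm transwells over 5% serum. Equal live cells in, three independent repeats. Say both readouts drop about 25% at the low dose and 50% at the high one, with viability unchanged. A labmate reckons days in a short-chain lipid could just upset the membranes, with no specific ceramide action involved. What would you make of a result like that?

Let's ask what your labmate's explanation requires. Short-chain ceramide does enter membranes, but it would have to disturb them enough to halve adhesion while leaving viability untouched for three days. Detergent-like damage generally takes roughly tens of micromolar, and we are at 1 to 2. C6 is also metabolised and readily exchanges out of membranes, so a purely physical effect should fade as we harvest and wash the cells. Subtle changes in lipid packing remain possible, and dose dependence alone doesn't exclude them, but they are the less likely cause of so large a drop.

Could we simply be counting fewer healthy cells? We would need to lose about half at the top dose, which equal live-cell input and unchanged viability make implausible, especially over a two-hour adhesion assay.

We would read this as a real, dose-dependent, noncytotoxic reduction in adhesion and migration in both lines, most likely through the biological action of ceramide or its metabolites. Weaker adhesion may itself account for some of the migration drop. The plan can go ahead as it stands. If you later want to claim structural specificity, matched C6-dihydroceramide is the comparison, and we would expect it to do much less.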